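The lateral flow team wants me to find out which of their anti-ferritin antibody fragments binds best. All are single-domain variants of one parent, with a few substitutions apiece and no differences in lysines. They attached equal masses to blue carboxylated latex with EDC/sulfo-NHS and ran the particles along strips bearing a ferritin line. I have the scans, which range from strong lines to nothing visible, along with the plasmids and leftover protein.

Line intensity depends on how much protein sits on each particle with its binding site exposed. Equal input and matching lysines don't ensure that this is constant. Other substitutions probably influence both coupling yield and orientation, so an empty strip might conceal their best binder. I'm extrapolating from sparse liposome evidence, but this latex also presents activated carboxyl groups on a negative surface.

What I need most is an identical tether on every fragment. I'll add a C-terminal Avi-tag, away from the antigen-binding loops, to the parent and each variant. After BirA labeling, I'll desalt thoroughly and confirm near-complete biotinylation by a neutravidin gel shift. One lot of streptavidin latex will serve for everything. I'll titrate the protein afresh for these particles, select a common molar loading that doesn't exceed the signal maximum, and include blocked strips without ferritin.

While the cloning proceeds, I can run the leftover free fragments against immobilized ferritin by BLI. Binding there would point to a conjugation problem. For now, I'll describe blank strips only as conjugates without detectable binding.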